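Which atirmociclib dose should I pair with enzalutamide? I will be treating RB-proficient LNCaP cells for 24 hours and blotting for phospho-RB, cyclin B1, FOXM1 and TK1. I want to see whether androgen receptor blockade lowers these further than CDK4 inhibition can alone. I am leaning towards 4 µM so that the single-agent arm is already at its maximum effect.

Titrate atirmociclib alone first, comparing 4 µM with several lower doses by blot and DNA content at 24 hours. Several of these markers drop at lower doses and partly return at 4 µM, so your single-agent arm could understate suppression and flatter the combination. My own suspicion is that other CDKs are being hit. Include RB-deficient cells and the more selective AU2-94 as controls, and track growth. If markers return, G2/M builds up or RB-deficient growth falls, pair enzalutamide with a lower dose that keeps the markers down and arrests cells in G1.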